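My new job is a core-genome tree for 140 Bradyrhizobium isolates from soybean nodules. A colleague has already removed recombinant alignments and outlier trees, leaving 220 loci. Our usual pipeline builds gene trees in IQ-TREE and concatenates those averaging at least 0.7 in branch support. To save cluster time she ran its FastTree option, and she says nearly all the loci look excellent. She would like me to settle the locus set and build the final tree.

I cannot call these loci excellent yet. The 0.7 belongs with IQ-TREE's SH-aLRT, and FastTree's SH-like values come out much higher on the same alignments. Among close relatives, that cutoff can let through nine loci in ten under FastTree where IQ-TREE would keep around half. Her switch may have all but turned the filter off. Poorer fit of FastTree's fixed model is a proposed explanation, and its treatment of identical sequences and tiny branches may contribute. I should not expect a more thorough search to fix it.

Here is what I will do.

1. I will rerun all 220 alignments, one per core, using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. This matters most. The run may take roughly five times as long, which we can afford, and `-mset` can shorten the model list.

2. I will average every internal support in each tree, leaving the zeros in, divide by 100, and keep loci reaching 0.7.

3. I will plot these scores beside hers and compare pass rates. Evidence on the size of the gap is limited, so I want to see it in our own genus.

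4. I will give the concatenated survivors to IQ-TREE for model selection and several independent searches.

5. I will compare that tree with one from all 220 loci. Filtering has not been shown to improve species-tree accuracy, and agreement would be almost automatic with her barely reduced set.

6. I will record the program, models and retained fraction next to the cutoff.

Should she need FastTree later, we can run `FastTree -nt -gtr -gamma` in double precision on about 50 representative loci and find the cutoff, probably higher, that best reproduces my selections. This shortcut is unvalidated, so we would test it on the remaining loci and abandon it if the programs order them very differently.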